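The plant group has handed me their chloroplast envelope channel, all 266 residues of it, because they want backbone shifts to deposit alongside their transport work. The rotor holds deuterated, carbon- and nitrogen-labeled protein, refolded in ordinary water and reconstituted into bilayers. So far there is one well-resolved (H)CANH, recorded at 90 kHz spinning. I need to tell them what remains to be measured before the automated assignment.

My reflex is to list the other five routine 3Ds. But wherever two amides coincide, those spectra cannot say which CA goes with which CO, and each carbon shift alone fits several neighbors. At this length, three quarters of the residues could stay unassigned.

So my answer is seven more spectra, including a linking pair. Brief sensitivity tests will decide which. Given enough signal, I prefer the 4Ds, (H)COCANH with (H)(CO)CACONH, which put both carbons in one peak. The alternative is (H)N(CA)(CO)NH with (H)N(CO)(CA)NH, 3Ds that give each amide its preceding and following nitrogen and bypass carbon matching.

With either pair I can hope for about half the sequence, though experience is too limited to promise that. I will feed FLYA growing subsets of the peak lists, move to manual work when the gains flatten, and verify each automated stretch myself. I should also warn the group that no added dimension will restore loops whose signals are lost to motion.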